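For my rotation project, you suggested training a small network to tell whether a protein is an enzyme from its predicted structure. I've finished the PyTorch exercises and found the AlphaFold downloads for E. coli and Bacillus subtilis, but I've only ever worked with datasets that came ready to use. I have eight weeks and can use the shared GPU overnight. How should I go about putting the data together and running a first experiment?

Start by building a table with one row per protein, containing its UniProt accession, sequence, structure file, label and split. The AlphaFold filenames contain the accessions, so you can join them directly to a UniProt download.

- Label reviewed proteins with an EC number as enzymes. For negatives, require a known noncatalytic function and no EC number, catalytic activity comment or GO catalytic annotation. Check names and families too, since even well-annotated entries may record catalysis only there. Leave out ambiguous and uncharacterized proteins, since many are enzymes.
- Keep proteins of 50 to 1,000 residues with mean pLDDT above 70, which should leave a few thousand.
- Cluster both species together with MMseqs2 at 30% identity, then assign whole clusters to training, validation and test sets, roughly 70/15/15. This limits how much the network can score by recognizing relatives.
- Fit logistic regression on length and amino acid composition as your baseline.
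- Train a three-layer graph network in PyTorch Geometric, with amino acid types as node features and edges between alpha carbons within 10 Å. Try 128 hidden units, mean pooling and Adam at 0.001, stopping on validation loss.

Allow two weeks for data, one for the baseline, three for the network and two for inspecting errors and writing up. Compare models by precision-recall curves, saving the test set until the end. Before your first overnight run, check that the network can memorize 50 proteins. Failure there usually means a bug.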